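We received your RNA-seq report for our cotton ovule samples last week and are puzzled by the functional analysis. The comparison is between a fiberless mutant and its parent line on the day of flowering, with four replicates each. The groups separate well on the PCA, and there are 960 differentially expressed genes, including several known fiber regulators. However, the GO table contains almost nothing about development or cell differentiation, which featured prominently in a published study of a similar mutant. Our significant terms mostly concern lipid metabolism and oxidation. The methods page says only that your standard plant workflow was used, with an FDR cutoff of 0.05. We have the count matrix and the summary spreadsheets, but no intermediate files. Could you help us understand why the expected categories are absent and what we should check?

The likeliest explanation is annotation, because cotton GO sets based on protein domains capture enzymes much better than developmental roles. Our workflow could also have filtered out those terms, or they may simply have missed the cutoff. Your lipid and oxidation results are plausible, as both are involved in early fiber development.

Please ask us for the gene-to-GO mapping, background list, filtering settings and unfiltered results, then look up your known regulators. If they lack developmental terms, reannotation through Arabidopsis orthologs should help. If they have them but the terms were never tested, check the filters. Removing whole "non-plant" branches can delete valid epidermal terms relevant to fibers, because some sit beneath terms defined for animals. If that happened, ask us to rerun retaining terms with experimental support in plants. If the terms were tested but not significant, a few regulators may be too few to produce enrichment.

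Meanwhile, your counts are enough for ranked GSEA using the published study's gene list, matched to your genome version. This compares the biology independently of GO.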